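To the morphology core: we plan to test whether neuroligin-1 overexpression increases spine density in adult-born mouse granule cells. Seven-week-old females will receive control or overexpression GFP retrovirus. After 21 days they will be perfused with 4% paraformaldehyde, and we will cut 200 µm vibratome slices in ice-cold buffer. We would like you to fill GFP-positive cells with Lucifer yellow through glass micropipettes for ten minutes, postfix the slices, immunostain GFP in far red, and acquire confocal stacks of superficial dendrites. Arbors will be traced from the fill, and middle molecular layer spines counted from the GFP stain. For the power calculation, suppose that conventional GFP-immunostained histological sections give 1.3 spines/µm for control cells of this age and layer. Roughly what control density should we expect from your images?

We should first ask whether this preparation could change the number of spines. Cutting living hippocampus in ice-cold buffer can make spines retract and then regrow in excess on rewarming, which would make a histological reference misleading. Here, though, we perfuse with paraformaldehyde before cutting. The cells are already fixed when they meet the cold, the blade and the pipette, so neither slicing nor ten minutes of filling can provoke new spines. Any effect of the retrovirus or its injection should also be present in comparably labeled reference cells.

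Next we ask whether we would see a different fraction of those spines. A bright Lucifer yellow fill might reveal thin protrusions that GFP misses, but we are counting from the GFP immunostain, as the reference does. Lucifer yellow overlaps native GFP spectrally, yet is essentially unexcited by the red laser used for a far red label. Illumination during filling may bleach GFP, but antibody detection does not require it to remain fluorescent. Postfixation can mask epitopes as well as retain dye, although GFP generally stains well after ordinary paraformaldehyde treatment.

What about the thickness? Antibodies can penetrate 200 µm slices unevenly, and resolution falls with depth, but we are imaging superficial dendrites, where both problems are smallest. Some of those dendrites will be cut, which shortens the traced arbor without changing the density along an intact segment. Shrinkage could alter our length measurement, but both preparations are aldehyde fixed, and nothing stated suggests a substantial difference. Finally, spine density is rising steeply at 21 days, but our reference is already matched for cell age and layer.

None of this gives us grounds for a correction in either direction. With fairly high confidence, and allowing for normal variation between animals, we should expect about 1.3 spines/µm and use that as the control mean in the power calculation.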